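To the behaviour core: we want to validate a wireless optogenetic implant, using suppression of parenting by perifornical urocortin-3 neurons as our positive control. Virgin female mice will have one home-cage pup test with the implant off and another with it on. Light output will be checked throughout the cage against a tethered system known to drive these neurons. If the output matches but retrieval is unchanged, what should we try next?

Weak illumination would be most people's guess, but matching output across the cage would argue against it.

Your benchmark depends on a behaviour that the reference trial itself can train. A positive control is useful only while the subjects remain responsive, and prior practice may take that responsiveness away.

The implant-off trial lets a virgin meet pups undisturbed. Although the evidence is limited, one such encounter can establish parenting that stimulating these neurons no longer overrides, probably through learning. A sound implant could then appear to fail, and you might spend months redesigning it.

Before changing the hardware, send us new females that have never met pups, about fifteen with opsin and fifteen with fluorophore. We will habituate them without pups, then give both groups five-minute tests on three successive days, with the light ON, OFF and ON. Any bite ends a test. We will judge the implant by the group-by-session interaction. If it works, controls should improve while opsin females lose ground, mainly in the second ON session, so an ordinary first session would not count as failure.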